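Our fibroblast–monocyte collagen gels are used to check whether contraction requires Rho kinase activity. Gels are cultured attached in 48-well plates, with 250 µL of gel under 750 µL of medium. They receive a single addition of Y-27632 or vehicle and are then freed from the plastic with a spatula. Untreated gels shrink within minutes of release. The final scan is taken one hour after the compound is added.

A single dose can mislead when days separate treatment from contraction. In three-day attached co-cultures, for example, tofacitinib can fail at casting yet work when added a day later, so addition times must be compared. Here, only an hour separates dosing from the last scan, and the response starts on release. There is no long lag to cover, so the usual single pretreatment is appropriate.

1. Assign drug and vehicle triplicates from each donor, so that donor differences cancel.
2. Scan the gels before treatment to obtain their starting areas.
3. Add 10 µL of 1 mM Y-27632 or matched vehicle. This gives about 10 µM, because the gel counts toward the volume.
4. Incubate for 30 minutes at 37°C to let the compound penetrate.
5. Release gels in dosing order and scan each 30 minutes later, to keep exposure equal.
6. Calculate 100 × (starting area − final area) / starting area. Compare paired donor means, since replicate wells are not independent.

Reduced shrinkage supports a role for Rho kinase in contraction after release.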